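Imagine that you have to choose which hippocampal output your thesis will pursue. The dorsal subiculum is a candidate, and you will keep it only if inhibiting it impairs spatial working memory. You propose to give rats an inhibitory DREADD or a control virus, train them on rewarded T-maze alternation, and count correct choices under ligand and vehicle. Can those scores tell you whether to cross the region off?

On their own, they would have you cross it off wrongly. Rats with the dorsal subiculum inhibited show no clear impairment on standard alternation. Rotate the maze between sample and choice, and those same rats are impaired. They seem to compensate, when the arms stay put, by using cues within the maze. Rotation makes an arm's odour, texture and appearance useless as guides while leaving room landmarks and direction valid. Wiping the floor deals with odour alone.

So build rotation in at the start. Get a cross maze that turns, block one arm to make a T, and give the room landmarks that the rats can see. Train both versions before testing. At eight trials a day, allow at least twelve days for the standard task and four for the rotated one. About ten seconds between runs works for standard trials, but if turning takes you longer, lengthen both delays, and handle the rats alike.

Now follow one rotated trial, because this is the part you must get right. The rat starts from the south, and you force it east for food. You lift it out and turn the maze 90° or 180°, clockwise or counterclockwise, with no predictable pattern. You move the block to the arm now facing north and release the rat from the arm now facing south. Where is the food? It is in the west, whichever physical arm has ended up there.

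Run both virus groups on both versions under ligand and vehicle, counterbalancing drug order and task order. Test the virus-by-drug interaction within each version. Before calling the deficit specific to rotation, test the three-way interaction with task, and use a Bayes factor to help judge whether a null means sparing or weak evidence.

For your thesis, then, keep the dorsal subiculum as a candidate and put the rotated task in the proposal.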